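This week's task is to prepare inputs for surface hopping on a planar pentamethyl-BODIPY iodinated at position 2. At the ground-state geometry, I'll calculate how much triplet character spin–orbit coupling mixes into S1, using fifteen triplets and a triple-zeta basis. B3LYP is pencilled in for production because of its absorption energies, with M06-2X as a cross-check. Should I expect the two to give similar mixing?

This quantity is a sum over many states, and the reason for preferring one method concerns only the lowest. Each term goes roughly as (coupling/gap)². In such sums a few remote terms with huge couplings can dominate, and two methods that are fairly close at the bottom can disagree sharply about them.

Which terms are large here? The nearby triplets are ππ*, like S1, and couple by a few cm⁻¹. Triplets excited from iodine's in-plane lone pair couple by hundreds or more. They also move charge from iodine to the ring, so their energy is sensitive to exact exchange. In the closely related unmethylated 2-iodo-BODIPY, the lowest belongs near 4.7 eV, about where M06-2X puts it, whereas B3LYP gives around 3.5. I should expect considerably more mixing from B3LYP, about fourfold for any term whose gap is halved. If I let absorption settle the disagreement, I'd keep the inflated value.

The production functional must be chosen by where it puts those nπ* states, along with the C–I σ* states. I'll add an ADC(2) reference with the same basis and iodine pseudopotential, starting at ten singlets and ten triplets and going up until both types are present. I'll tabulate energies and couplings by orbital character. If M06-2X holds up, it runs the trajectories, with the strongly coupled high states included, even at the price of an S1 that is 0.4 eV too high. B3LYP can do the absorption spectrum separately.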